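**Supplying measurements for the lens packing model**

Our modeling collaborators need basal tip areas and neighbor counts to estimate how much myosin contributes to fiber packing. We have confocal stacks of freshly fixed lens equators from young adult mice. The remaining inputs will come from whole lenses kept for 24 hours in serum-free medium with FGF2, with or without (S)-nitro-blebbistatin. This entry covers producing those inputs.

Tip area, the model's input, itself responds to FGF2.

1. Use 1 ng/mL, which keeps intact lenses near normal. Even 5–25 ng/mL crowds tips and further suppresses protrusions, so borrowing the explant dose of 100 ng/mL risks biasing the myosin estimate.
2. Start nitro-blebbistatin at 40 µM, because 50 µM makes fibers abnormal.
3. Before exporting measurements, compare vehicle and fresh lenses aligned at the fulcrum, since these doses rest on limited evidence. If they disagree, test 0, 0.5, 1 and 5 ng/mL FGF2 and adopt the best match.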